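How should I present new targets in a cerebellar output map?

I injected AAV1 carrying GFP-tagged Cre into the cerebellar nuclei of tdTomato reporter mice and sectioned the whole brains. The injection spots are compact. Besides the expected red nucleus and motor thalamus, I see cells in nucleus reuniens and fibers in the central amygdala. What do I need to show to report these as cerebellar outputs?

Most people would show a contained injection and the same pattern in every mouse. Neither establishes the source. Virus can directly infect the parabrachial nucleus despite a tidy spot, probably by flowing along the superior cerebellar peduncle, and this can happen in every surgery. Parabrachial neurons project to both of your new regions, and a trace of Cre turns the reporter fully on.

Follow the peduncle rostrally and examine the whole ipsilateral parabrachial nucleus, including its external lateral part. Red cells there could be true cerebellar recipients, so compare their nuclear GFP with the injection core and ventrolateral thalamus at identical settings. Weak GFP fits transsynaptic transfer, while core-like brightness suggests infection. This guide is rough, and there is no validated cutoff.

Exclude mice with substantial parabrachial infection or robust labeling of its outputs, such as dense amygdala fibers. In the rest, record trace infection and see whether the new labeling varies with it. Present both regions as unresolved until an independent method, such as retrograde tracing from each, confirms a cerebellar projection.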